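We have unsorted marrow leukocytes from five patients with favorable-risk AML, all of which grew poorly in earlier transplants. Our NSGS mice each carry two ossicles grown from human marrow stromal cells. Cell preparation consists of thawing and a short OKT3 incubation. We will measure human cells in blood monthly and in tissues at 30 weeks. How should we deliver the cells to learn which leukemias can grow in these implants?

Each human-cell count arises from two transplanted populations, blasts and T cells. Weak AML needs months to grow, so it is measurable only if T cells stay controlled that long.

OKT3 incubation leaves T cells in the inoculum. Their removal therefore depends on what happens afterward. Plausibly, although this is untested, coated cells are cleared better from blood than from a niche. Injection into an ossicle or bone can leave survivors that cause graft-versus-host disease before leukemia appears. Vigorous AML may mask this.

Local delivery also gains little, because circulating AML colonizes ossicles about as well without irradiation. It follows that you should inject intravenously.

Use 4–8-week-old ossicles. Incubate with 1 µg OKT3 per million cells for 15–30 minutes and inject 0.4–1.0 million unwashed cells per mouse. Score human CD45-positive cells bearing CD33, CD34 or CD14 separately from those bearing CD3, each at a 1% threshold. Harvest ossicles individually even when blood is negative.

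This reasoning rests on few samples, and laboratories disagree, so test it against your own monthly CD3 counts.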